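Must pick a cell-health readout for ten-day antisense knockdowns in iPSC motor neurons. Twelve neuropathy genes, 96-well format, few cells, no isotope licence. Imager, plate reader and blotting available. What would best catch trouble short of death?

I'd image nascent protein synthesis with O-propargyl-puromycin (OPP), since translation can fall well before neurons die, particularly if your genes include tRNA synthetases. Measure it for each target, as normal phospho-eIF2α or REDD1 blots can't exclude a severe defect after days of synthetase depletion. Pulse with 10 to 20 µM OPP for 30 minutes, fix, click-label, and co-stain for beta-III tubulin and nuclei. That gives you signal per soma, neurite integrity and cell count together.

Sample days five and ten with two oligos per gene, three or four wells each, and chemistry-matched non-targeting and cycloheximide controls. Avoid edge wells and wash gently, as motor neurons lift easily.

Puromycin with antibody detection is the cheaper substitute. If your genes mainly affect axonal transport or the cytoskeleton, prioritise live neurite imaging, and for mitochondrial genes add about 20 nM TMRM in sister wells.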